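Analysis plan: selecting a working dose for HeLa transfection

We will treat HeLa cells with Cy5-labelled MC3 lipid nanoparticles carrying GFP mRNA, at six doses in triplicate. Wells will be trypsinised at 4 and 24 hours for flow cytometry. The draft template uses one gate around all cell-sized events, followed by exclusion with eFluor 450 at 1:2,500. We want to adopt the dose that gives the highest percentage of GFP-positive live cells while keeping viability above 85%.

The template will be amended, since it would flatter viability and understate transfection. Within hours, this treatment yields harvested cells with compromised membranes and reduced forward scatter, reaching roughly 40% at high doses. They carry nearly normal particle fluorescence but practically no GFP at four hours. eFluor 450 misses about half, so a sample with 40% damage would appear about 80% viable, and a quarter of its "live" cells would be damaged. Longer staining does not correct this.

1. Damage will be measured with propidium iodide (PI) and Annexin V, which together label the whole population. Each harvest, including untreated controls, will be split between this stain and eFluor 450.

2. For PI/Annexin V, unfixed cells will spend 15–30 minutes at room temperature in the dark in 100 µL of binding buffer containing 5 µg/mL PI and titrated Annexin V, starting from 1:200. We will add 400 µL of buffer and acquire without washing. If channels overlap, we will stain parallel wells given unlabelled particles with non-fluorescent cargo.

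3. Treated and untreated scatter plots will be compared. Cy5-positive, GFP-negative events that pass the eFluor 450 gate will be back-gated to see whether they have low forward scatter.

4. Frequency, Cy5 intensity and GFP will be reported separately for the main and low-scatter populations at every dose and time. The low-scatter group shrinks after about six hours and is weakly GFP-positive by 24 hours, so one time point cannot substitute for the other.

5. Wherever no second population appears and the stains agree, the original gate will stand. Elsewhere, our provisional definition of live will be stain-negative cells within the main population.

We will adopt the dose with the highest GFP-positive percentage under these rules, among those leaving over 85% of all cells negative for both PI and Annexin V at both times.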